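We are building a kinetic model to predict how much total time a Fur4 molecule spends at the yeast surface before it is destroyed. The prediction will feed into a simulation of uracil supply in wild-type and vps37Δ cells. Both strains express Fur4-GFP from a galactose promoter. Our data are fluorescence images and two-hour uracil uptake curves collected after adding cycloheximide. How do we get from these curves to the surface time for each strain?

The natural first move is to fit an exponential and take the reciprocal of its rate. That gives the length of one surface visit, but misses repeat visits, because cycloheximide prevents detectable Fur4 recycling in vps37Δ.

Let S be surface permease and E the endosomal pool. With synthesis off, and rate constants k for internalization, r for return and d for vacuolar delivery, a simple model is:

dS/dt = −kS + rE

dE/dt = kS − (r + d)E

An internalized molecule returns with probability f = r/(r + d), so its total surface time is 1/[k(1 − f)]. If half the molecules return, that time doubles. The drug pushes r toward zero, leaving ln(S/S₀) = −kt. Your curves therefore contain no information about normal return, which needs its own experiment.

1. Give galactose for 90 minutes, followed by glucose for 20 minutes to silence the promoter. Record uptake.
2. Withhold carbon for roughly 60 minutes, until the surface is dark.
3. Restore glucose to two aliquots, one containing 0.1 mg/ml cycloheximide.
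4. Collect images and uptake at 3, 10, 30 and 60 minutes, scaling activity as 100 × uptake / pre-starvation uptake. Only drug-free vps37Δ should recover, since wild type routes Fur4 to the vacuole.
5. With the block confirmed, estimate k from the negative slopes of your existing curves on a natural log scale.
6. Follow promoter-repressed cells with surface Fur4 for two hours in 40 µg/ml uracil, without the drug. Fit r and d with k provisionally fixed, then calculate f and the surface time under that condition.

Report a range of predictions, because uracil and cycloheximide may not produce the same k, and similar slopes can hide small differences between strains. Normal surface ubiquitination would support attributing retention to return traffic. The block itself is documented for just one cargo, mutant and dose over an hour, so check the second hour of your log plots for curvature.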